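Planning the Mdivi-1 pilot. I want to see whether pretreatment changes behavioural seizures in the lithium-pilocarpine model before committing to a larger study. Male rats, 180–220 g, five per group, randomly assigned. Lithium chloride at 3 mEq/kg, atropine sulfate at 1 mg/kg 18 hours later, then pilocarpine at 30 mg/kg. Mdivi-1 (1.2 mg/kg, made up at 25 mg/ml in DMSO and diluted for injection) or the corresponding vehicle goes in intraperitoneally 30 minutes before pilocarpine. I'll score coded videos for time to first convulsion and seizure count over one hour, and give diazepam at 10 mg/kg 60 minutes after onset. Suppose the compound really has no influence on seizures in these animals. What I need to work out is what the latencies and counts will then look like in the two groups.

The obvious expectation is two overlapping sets of results. Most rats in both groups should convulse, roughly 15–45 minutes after pilocarpine, and progress towards status epilepticus. Counts will vary considerably, particularly once separate seizures merge, and an occasional rat may not convulse at all.

Could something besides the compound separate the groups? DMSO is the candidate, since large doses can alter seizure threshold. However, 1.2 mg/kg from a 25 mg/ml stock is 0.048 ml/kg, or about 10 µl of DMSO in a 200 g rat. That is roughly 50 mg/kg, far below the gram-per-kilogram range where I would worry, and the controls receive the same vehicle. It cannot plausibly create a difference.

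The other drugs do not favour either group. Atropine enters the brain and can oppose pilocarpine, but 1 mg/kg is a low dose commonly used to limit peripheral effects in this model, and any delay would be shared. Diazepam comes 60 minutes after onset, so it cannot affect latency or cut the scoring hour short. Random assignment and coded videos guard against allocation and scoring bias.

That leaves ordinary sampling variation. With five rats per group, the means could easily differ by several minutes or a few seizures, in either direction, and one late responder could move an average noticeably. A given test at the 5% level would still come out significant no more than about one time in twenty. I'll plot every animal and record any non-convulsing rat as censored at 60 minutes, with a count of zero.

The obvious reading holds. If Mdivi-1 has no influence, latencies and counts should be similar in the two groups, with overlapping scatter and no systematic shift. The pilot can go ahead as written, and that scatter will give a rough basis for sizing the larger study.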